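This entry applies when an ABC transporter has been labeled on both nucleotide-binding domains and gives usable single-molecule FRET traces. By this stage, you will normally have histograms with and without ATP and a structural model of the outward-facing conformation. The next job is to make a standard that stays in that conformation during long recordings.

Test both the catalytic glutamate-to-glutamine mutant and vanadate-trapped wild type, and choose by measured closed occupancy and dwell time. A closed structure cannot tell you how long closure lasts.

1. Supply both candidates and an untrapped wild-type control with 5 mM Mg-ATP and saturating substrate throughout. Use 1 mM orthovanadate for trapped wild type, since vanadate captures ADP after hydrolysis. These are MRP1 starting conditions.
2. Wait for the high-FRET fraction to level off, then record it, because some transporters remain mostly open in vanadate.
3. Dim the laser and lengthen frames until traces outlast control closures, because short traces hide cycling.
4. Time closures, reporting never-closing molecules separately. The mutant can reopen without hydrolysis: expect tens of minutes for TmrAB, but about 30 seconds for bovine MRP1, just like its wild type.
5. Apply 1/τ_closed = 1/τ_observed − k_bleach, because irreversible dye loss also ends dwells.
6. Require a clear gain over the control and τ_closed above 1.44 times the recording length, so that about half or more stay closed. Failing that, use individual closed segments.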